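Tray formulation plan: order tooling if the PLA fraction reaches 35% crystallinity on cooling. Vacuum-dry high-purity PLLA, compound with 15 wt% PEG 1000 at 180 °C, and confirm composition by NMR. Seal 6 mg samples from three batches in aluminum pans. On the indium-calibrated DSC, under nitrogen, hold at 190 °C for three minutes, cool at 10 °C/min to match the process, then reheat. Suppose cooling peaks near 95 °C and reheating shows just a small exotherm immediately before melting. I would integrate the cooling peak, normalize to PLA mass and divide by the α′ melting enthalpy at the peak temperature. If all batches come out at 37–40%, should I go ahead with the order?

The margin over the threshold is only two to five percentage points, so modest systematic errors matter. Drying limits hydrolysis, NMR supports the mass normalization, and three minutes at 190 °C should remove most melt memory. PEG 1000 crystallizes far below 95 °C, so it should not inflate the peak. Integrating on cooling also avoids counting crystals formed during reheating, and using an enthalpy at the crystallization temperature is correct in principle.

The less secure step is assigning the crystals to α′. In neat PLLA, crystallization near 95 °C gives mainly that disordered form. However, 15% PEG lowers the glass transition and increases chain mobility, which can shift formation of the ordered α form to lower temperatures. This blend could therefore contain substantial α, particularly from the warmer side of the cooling peak.

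The small exotherm before melting does not settle the matter. It is consistent with α′ converting to α, but a minority of α′ could produce it, as could recrystallization of imperfect crystals. It does not show that the whole sample was α′.

This matters because the reference enthalpies near 95 °C are roughly 80 J/g for α′ and 105 J/g for α. An apparent 37–40% corresponds to roughly 30–32 J/g of PLA, which would mean only about 28–31% if the crystals were all α. An α share of roughly a fifth to a half would erase the margin. Agreement among batches offers no protection, since all share the same denominator.

I would hold the order for one check: run wide-angle X-ray scattering on samples cooled by the same program, without reheating, and recalculate using the enthalpy appropriate to the crystal forms found. Order if the result still reaches 35%. The true form remains uncertain, but I am fairly confident that the risk of a false pass justifies checking before buying tooling.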